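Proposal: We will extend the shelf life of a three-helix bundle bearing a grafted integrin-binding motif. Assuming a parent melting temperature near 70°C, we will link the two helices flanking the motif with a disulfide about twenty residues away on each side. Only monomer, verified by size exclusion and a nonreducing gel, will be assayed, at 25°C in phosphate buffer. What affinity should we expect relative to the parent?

Review: Most readers will worry about covalent dimers inflating the affinity, but your monomer checks dispose of that.

My concern is that any forecast here rests on heat resistance, which reports only a prerequisite for binding. Wherever an intermediate state is counted as the finished one, function gets overrated. In Hydra, gadolinium multiplies the cups that cells use to engulf fluid, yet filled vesicles do not detectably increase, for reasons still unresolved.

Your folded molecules correspond to the cups, and those presenting the motif correctly correspond to the vesicles. The second group may be much smaller. Predicting no change because the parent is already folded could therefore badly underestimate the variant.

Please do not promise unchanged affinity. A scaffold-only bridge at this position can strengthen binding more than tenfold, exceeding bridges beside the motif, probably because tying stiff helices moves what they carry. Evidence is too sparse to guarantee a gain. Add one variant linked near the graft junctions and one linking the motif to the third helix. Scout all three with the parent from 5 nM to 50 µM, then run a twofold series around each estimated KD, allowing for slower dissociation.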